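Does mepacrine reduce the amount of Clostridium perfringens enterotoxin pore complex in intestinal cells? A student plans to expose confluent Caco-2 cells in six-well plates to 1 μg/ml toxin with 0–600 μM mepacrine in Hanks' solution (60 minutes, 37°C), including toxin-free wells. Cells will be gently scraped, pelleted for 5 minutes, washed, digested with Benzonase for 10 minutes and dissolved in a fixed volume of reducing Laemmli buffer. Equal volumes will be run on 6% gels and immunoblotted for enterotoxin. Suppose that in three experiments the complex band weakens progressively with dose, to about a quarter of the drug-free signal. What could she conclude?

I'll start with the amounts. At about 35 kDa, 1 μg/ml toxin is roughly 30 nM, or around ten million molecules per cell for a millilitre or two over a couple of million cells. Toxin is unlikely to run out, and an hour is ample for complex formation. Mepacrine reaches a roughly 20,000-fold molar excess, so it could act on the toxin, its receptors or the membrane.

My main concern is recovery, because she loads equal volumes. To explain the result, though, the highest-dose wells would have to lose about three quarters of their material relative to controls, with graded losses at lower doses, in all three experiments. Confluent wells start with similar cell numbers, and I'd roughly expect handling differences of 10 to 20%. Toxin damage should make the unprotected cells hardest to recover, which would hide a reduction. High mepacrine could stress cells, but injured cells still pellet, and disintegration of most of them within an hour seems unlikely. A total-protein stain would readily confirm comparable recovery.

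I also wonder whether the complex survives processing. It is characteristically SDS-resistant and suits a 6% gel, while washing removes most free drug and Benzonase reduces viscosity. I see little reason for a fourfold, dose-dependent loss there.

I think she can conclude that mepacrine dose-dependently reduces the cell-associated, SDS-resistant pore complex in Caco-2 cells, to roughly a quarter of the control signal. The blot doesn't establish whether this reflects less toxin binding, impaired assembly or faster loss of complex.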